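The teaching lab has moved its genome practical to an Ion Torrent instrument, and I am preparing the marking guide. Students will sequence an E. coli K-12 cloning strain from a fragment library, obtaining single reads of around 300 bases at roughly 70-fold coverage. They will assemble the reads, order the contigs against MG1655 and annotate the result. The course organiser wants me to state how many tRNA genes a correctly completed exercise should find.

The reads are single and only 300 bases long, so nothing links the two sides of an rRNA operon or a long repetitive tRNA array. That limitation holds on any instrument, and 70-fold coverage does not remove it. Contigs will end at those loci, which often go missing altogether. Students could do everything correctly and find only about half of MG1655's 86 genes.

To get a working figure, I will subtract from 86 every tRNA in an rRNA operon or a repetitive array of about 300 bases or more. I will not add back one of each kind, because these arrays tend to be lost whole.

The usual guide of about 46 belongs to 454 reads assembled with Newbler, and our software may retain a different number. I will therefore run several trusted datasets through the class workflow, check where contigs break, and centre the marking range on the median for ordered sequence. I will scan MG1655 with the same predictor too. Unusual answers will be checked by alignment before anyone loses marks.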